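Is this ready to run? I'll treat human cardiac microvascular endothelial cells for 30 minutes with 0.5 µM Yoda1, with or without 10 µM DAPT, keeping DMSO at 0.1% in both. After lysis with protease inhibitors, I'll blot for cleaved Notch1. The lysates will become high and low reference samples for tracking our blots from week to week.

Most people would ask about unequal solvent, but your DMSO is matched.

What caught my eye was the one-inhibitor comparison, because a drug acting at two points has both effects attributed to its known target. DAPT does also reduce Yoda1-evoked calcium entry, by roughly 30%. Anyone claiming Notch dependence from a modestly smaller response would need to measure that entry and corroborate with the ADAM10 inhibitor GI254023X.

The calcium reduction may well occur in your dishes, but you aren't attributing the difference to anything. A low reference only has to contain little cleaved Notch1, and serves equally well however it got that way.

Run it as written. Confirm that the two signals are well separated, match the protein concentrations, and freeze single-use aliquots.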